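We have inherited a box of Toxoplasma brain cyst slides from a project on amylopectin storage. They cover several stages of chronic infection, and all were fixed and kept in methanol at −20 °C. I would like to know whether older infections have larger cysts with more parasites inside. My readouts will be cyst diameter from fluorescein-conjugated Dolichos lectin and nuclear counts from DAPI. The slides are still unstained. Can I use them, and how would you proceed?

Yes, you can use them. Methanol fixation and storage cause trouble when periodic acid–Schiff fluorescence is used to estimate amylopectin, because the weakened signal reads as a smaller reserve. That assay calls for paraformaldehyde and refrigerated buffer. You are measuring outlines and counting nuclei, so that dimming does not enter your results, and methanol is a routine fixative for such staining.

Rehydrate the slides in phosphate-buffered saline, block them, and apply the lectin and DAPI at your usual concentrations. Wash and mount them, checking the first slide for intact walls and distinct nuclei as you would with any archive.

Select cysts at random with the infection stage concealed. Find the widest optical section of each, measure its diameter and count the nuclei in that plane. Keep the optical thickness constant, and report the counts as nuclei per section. Summarize by mouse before comparing stages. Since every slide was fixed alike, the groups are comparable in preparation.

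Keep Schiff staining off these particular slides, because the procedure distorts DNA staining.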